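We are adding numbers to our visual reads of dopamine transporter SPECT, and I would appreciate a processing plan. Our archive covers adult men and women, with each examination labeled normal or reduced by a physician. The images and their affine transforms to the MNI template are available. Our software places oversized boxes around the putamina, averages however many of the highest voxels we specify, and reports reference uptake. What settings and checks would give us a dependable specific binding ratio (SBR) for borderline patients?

The setting that matters most is the number of voxels, and it should differ between patients. Striata vary less than skulls do, following approximately intracranial volume^0.4. After an affine transform makes all heads equally large, people with small heads have the largest striata. Entering one number for everyone would sample only the intense center in those people, so a borderline loss could look healthy. People with large heads would read too low.

Start with the transforms. Express each as a matrix A from patient millimeters to template millimeters, inverting it and removing voxel dimensions if necessary. Its volume magnification is DET = |det(A[:3,:3])|. Most values should fall between 0.9 and 2.0. Inspect a few of the smallest heads to make sure they lie toward the top.

Next, give each patient a sampling volume of **10 mL × DET^0.6** per side, which follows the expected size of the transformed striatum. Divide by voxel volume and round. On a 2 mm grid, a DET of 1.1 calls for about 1,320 voxels, and 1.8 calls for about 1,780. Your boxes must hold considerably more than the highest count.

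Divide the mean of those voxels by reference uptake, subtract one, and keep the lower of the two sides. Establish limits from your normal examinations processed this way. Limits borrowed from a fixed 10 mL analysis would overcall disease, as corrected normal values run roughly 10% lower.

Finally, run the archive once with a constant count for comparison. Among normal examinations, scaling should reduce both the spread of SBR and its regression slope on DET, and overlap with the reduced group should shrink. Some positive slope will probably survive, and the exponent is only approximate for the putamen. Experience with different cameras and reference regions is limited, so let this check decide whether the numbers are ready for your reports.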